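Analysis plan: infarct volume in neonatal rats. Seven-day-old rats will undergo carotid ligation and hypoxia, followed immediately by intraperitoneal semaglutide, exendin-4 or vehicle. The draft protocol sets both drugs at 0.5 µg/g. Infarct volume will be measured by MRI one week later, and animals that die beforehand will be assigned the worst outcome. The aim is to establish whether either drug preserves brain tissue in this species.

Injury after treatment reflects both a drug's protection and any harm from lowered blood glucose. In injured mouse pups, semaglutide can cause prolonged hypoglycaemia and deaths at a dose where exendin-4 does not, so an equal-dose comparison may conceal its benefit. That evidence is limited to one mouse strain, and we will check whether it applies to rats.

Glucose will be measured in injured pups from all arms at baseline and 0.5, 2 and 24 hours after injection. Mortality and survivor-only volumes will accompany the main analysis.

If glucose falls, no conclusion of inefficacy will be drawn before a second stage. This will cross vehicle, the original dose and a lower dose (initially one 0.25 µg/g semaglutide injection) with the presence or absence of oral glucose. Supplementation will begin at 2 mg/g and be adjusted on repeat readings. Smaller infarcts with the original dose plus glucose than with vehicle plus glucose will support masking. Temperature will be recorded after return to the dam.

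If glucose remains normal, a null result will prompt review of exposure, timing and power.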